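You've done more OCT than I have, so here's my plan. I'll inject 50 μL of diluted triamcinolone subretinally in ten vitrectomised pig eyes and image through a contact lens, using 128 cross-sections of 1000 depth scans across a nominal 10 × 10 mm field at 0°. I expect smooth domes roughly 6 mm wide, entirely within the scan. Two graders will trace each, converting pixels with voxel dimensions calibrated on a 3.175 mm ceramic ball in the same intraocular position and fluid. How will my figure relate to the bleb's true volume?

OCT records backscattered light against optical path length and scan angle. The bleb is therefore the space between two reflections, the underside of the retina and the pigment epithelium. Without subretinal fluid those surfaces would lie together, and triamcinolone spilled into the vitreous cavity would appear above the retina, so neither situation should mimic a dome.

The first risk is that triamcinolone crystals scatter light and could hide the floor. A 6 mm dome holding 50 μL would be roughly 2.8 mm tall, which is a long path through a suspension. However, a 10% volume error requires misplacing the floor by about 0.18 mm on average across the whole base. A dilute suspension should leave the bright pigment epithelium traceable, and local shadows can be bridged along its smooth contour. Dense material obscuring most of the floor would be obvious on the first scan.

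The second risk is scale, since the contact lens and eye alter the nominal 10 mm field, and fluid alters the depth scale. Calibrating in the same position and fluid corrects both. The bleb contents have nearly the same refractive index as the surrounding saline, so the dome barely acts as a lens. Field curvature shifts roof and floor together and largely cancels. The bleb is wider than the 16.8 μL ball, leaving some residual distortion, but a 2% error in every dimension would still be only about 6% in volume.

Sampling is a smaller concern. Sections about 78 μm apart give roughly 77 cuts through the dome, ample for a smooth shape in one scan orientation.

The figure should therefore be close to the true bleb volume, within roughly 5 to 10%, with no large systematic bias expected. It may well be below 50 μL, because reflux and incomplete delivery reduce what reaches the bleb, but a substantial shortfall would reflect a smaller bleb rather than a failure of the measurement.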